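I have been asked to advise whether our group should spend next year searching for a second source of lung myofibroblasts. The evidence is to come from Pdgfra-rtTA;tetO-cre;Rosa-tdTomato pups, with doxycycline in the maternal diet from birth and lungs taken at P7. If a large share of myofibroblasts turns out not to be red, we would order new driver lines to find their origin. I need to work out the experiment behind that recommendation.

The whole purchase rests on cells without a label, and a cell can lack one simply because induction missed it. In this strain, relying on the mother's diet marks far fewer cells than also injecting the newborns. I could end up sending everyone after a second source that my dosing had created. So I will inject the pups.

The females stay on regular food while pregnant. On the day of delivery I'll weigh each pup and give one intraperitoneal dose of doxycycline, 100 mg per kg of body weight, from a 10 mg/mL solution in sterile saline. Microliters are dose times grams divided by concentration, so for a 1.3 g pup I draw up 100 × 1.3 ÷ 10 = 13 µL. I need needles of 30 gauge or finer, and I must watch the site for leakage. That day the dam moves to food with 625 mg doxycycline per kg, where she remains until P7. Injecting her instead would still leave me depending on milk.

I also want animals of the same genotype that never receive the drug. Red cells should be rare in those.

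Before interpreting any unlabeled myofibroblast, I'll find what fraction of Pdgfra-expressing cells is tdTomato-positive. It is tempting to be reassured if most red cells carry a myofibroblast marker, but a thin sample of the lineage could give that same proportion. Should coverage be poor, I'll go over my injection technique, the drug and the genotypes, and repeat dosing is the first thing to try after that.

My report must describe cells labeled at any time in the first week, since the exposure continues well past birth. I will recommend new driver lines only if coverage is high and the unlabeled myofibroblasts are too numerous for the remaining missed cells to explain.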